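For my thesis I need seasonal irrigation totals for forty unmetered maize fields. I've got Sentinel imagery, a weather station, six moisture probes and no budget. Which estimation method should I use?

I'd use a daily FAO-56 dual crop coefficient water balance driven by Sentinel-2 NDVI. It works at field scale, and the Python package pyfao56 is free. It estimates what a grower would need to apply to produce the canopy you see, so it can miss overwatering.

1. Calculate Penman-Monteith reference evapotranspiration (ET) from your station, or use Hargreaves if you only have temperature.
2. Extract cloud-free NDVI for each field, excluding a 20 m edge, and interpolate to daily values.
3. Scale the basal crop coefficient linearly from 0.15 at bare soil NDVI to about 1.15 at full cover.
4. Estimate water holding capacity from a soil survey or SoilGrids, and let roots grow to 1.0 to 1.2 m.
5. Trigger irrigation when about half the available water is used, applying 20 to 30 mm for pivots or 60 to 100 mm for furrows. Stop when local growers do.
6. Divide net totals by application efficiency, roughly 0.85 for pivots, 0.9 for drip and 0.6 for furrows.

Spread the probes across contrasting soils and irrigation systems, and use them to tune the trigger and dose, leaving out one field at a time as a test. Rerun with plausible high and low settings to report a range. Errors of 20 to 30% for individual fields wouldn't be surprising.

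If growers are short of water, Landsat thermal ET is the better choice because it detects stress before NDVI does. Use the free USGS actual ET product, subtract effective rain and seasonal soil water depletion, then divide by efficiency. Sentinel-1 can help date early irrigations, but loses sensitivity under dense maize.

Ask growers now for irrigation dates, pump hours or electricity bills. Hours multiplied by flow rate on even five fields would give you the independent check your examiners will want.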